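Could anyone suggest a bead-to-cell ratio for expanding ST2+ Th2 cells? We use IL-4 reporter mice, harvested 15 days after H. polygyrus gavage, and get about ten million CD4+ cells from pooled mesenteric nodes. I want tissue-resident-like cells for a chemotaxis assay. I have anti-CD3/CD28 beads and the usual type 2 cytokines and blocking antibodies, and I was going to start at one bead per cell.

Your donors are 15 days into infection, which means their Th2 cells have been primed already. Use no beads at all. Further CD3/CD28 stimulation leaves ST2+ cells both rarer and fewer, and including IL-33 won't make up the loss. Plate the CD4+ cells at 0.5 million/mL in complete RPMI containing 100 U/mL human IL-2 plus 25 ng/mL mouse IL-33, then wait five days. Around half of your reporter-positive cells should express ST2. Leave IL-4 and anti-IFN-γ out, and bother with TSLP only if IL-25 goes in too, at 25 ng/mL apiece.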